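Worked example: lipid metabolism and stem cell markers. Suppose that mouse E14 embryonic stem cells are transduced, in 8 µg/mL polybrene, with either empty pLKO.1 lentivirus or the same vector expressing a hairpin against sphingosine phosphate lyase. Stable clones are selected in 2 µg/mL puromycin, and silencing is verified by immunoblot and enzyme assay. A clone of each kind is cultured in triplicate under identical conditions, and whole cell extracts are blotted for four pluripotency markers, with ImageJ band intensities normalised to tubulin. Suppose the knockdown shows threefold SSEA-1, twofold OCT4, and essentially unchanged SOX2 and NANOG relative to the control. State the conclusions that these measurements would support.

I first ask what separates these clones besides the lyase, whose loss is established by both protein and activity. Each carries its own lentiviral insertion, and lentiviruses favour active genes. To produce this pattern, though, an insertion would have to hit one of the relatively few genes controlling these markers and have a substantial effect, usually with the other allele intact. That is possible but unlikely. Ordinary variation between E14 subclones is more plausible, particularly for SSEA-1, and triplicate cultures cannot average it away. It limits how firmly I can assign the cause, although the measured difference stands. Both clones have shared the polybrene, vector backbone and selection.

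Next I consider whether normalisation could create the increases. Halving tubulin would give an apparent doubling of OCT4, but it would also double SOX2 and NANOG. Since both are flat, a loading artefact is a poor explanation.

I also need to avoid reading too much into the bands. SSEA-1 is a carbohydrate epitope, so its signal can reflect more carrier protein or altered glycosylation. Whole cell extracts cannot distinguish more marker per cell from more positive cells. Nor does more OCT4 necessarily mean greater pluripotency, since an excess can promote differentiation.

I would conclude that lyase silencing is associated, in this clone, with a selective increase in pluripotency markers: about threefold for SSEA-1 and twofold for OCT4, with SOX2 and NANOG maintained. The cells retain an undifferentiated marker profile, and the result is consistent with the lyase normally restraining SSEA-1 and OCT4 levels. A firm causal claim would need rescue or an independent hairpin, and these blots alone do not establish greater self-renewal, altered developmental potential or a signalling mechanism.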